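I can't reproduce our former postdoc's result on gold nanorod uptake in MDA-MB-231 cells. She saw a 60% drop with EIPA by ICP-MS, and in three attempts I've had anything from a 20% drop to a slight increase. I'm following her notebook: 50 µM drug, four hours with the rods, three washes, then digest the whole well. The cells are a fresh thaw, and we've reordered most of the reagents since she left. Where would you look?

I'd look first at the whole-well digest, which counts rods stuck to plastic and cells as uptake.

1. Run cell-free and 4 °C wells to measure that background. If it's high, detach and pellet cells before digesting in fresh tubes. Normalize to cell number, since EIPA can cause cell loss.

2. Check the rods, especially if reordered. A broadened absorbance peak after four hours in medium suggests aggregation and settling. Match her coating and serum, using leftovers if possible.

3. Test fresh EIPA, with a 30-minute pretreatment and drug present throughout, against fluorescent 70 kDa dextran. Little baseline uptake implicates the cells, so allow a few more passages or thaw her stock.

If dextran uptake falls but background-corrected gold doesn't, these rods probably enter by another route.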